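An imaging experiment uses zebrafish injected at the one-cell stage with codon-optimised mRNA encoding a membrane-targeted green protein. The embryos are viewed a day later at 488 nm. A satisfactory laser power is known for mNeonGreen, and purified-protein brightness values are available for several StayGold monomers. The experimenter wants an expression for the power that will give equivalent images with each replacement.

The embryo makes these fluorophores itself. Below saturation, signal is therefore proportional to power × injected dose × functional protein per dose × molecular brightness. Purified values supply only the last factor, so even discounted predictions can underestimate power twofold. Dividing background-subtracted green signal by that of co-injected, equally tagged mScarlet3 cancels dose. At identical settings, the candidate's ratio divided by mNeonGreen's gives B, which captures both protein factors. Equal signal then requires P = P(mNeonGreen)/B. Expect B near 1 for mStayGold, near 0.5 for StayGold-E138D, and below 1 for mBaoJin. Their advantage is slower bleaching.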